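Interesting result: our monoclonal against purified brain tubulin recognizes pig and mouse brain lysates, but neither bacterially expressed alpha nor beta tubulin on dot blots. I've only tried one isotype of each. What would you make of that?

My best bet is that it recognizes a post-translational modification. Brain tubulin is heavily polyglutamylated, and much of its alpha subunit is acetylated, detyrosinated or trimmed to the Δ2 form, whereas bacterial tubulin lacks these changes.

Next comes isotype specificity, since you could easily have missed a brain-enriched one such as beta II or III. The epitope could also require folded tubulin, which E. coli can't generally produce, or the assembled alpha/beta dimer. Less likely, the antibody sees a microtubule-associated protein that contaminated the immunogen.

I'd run one western with brain lysate, purified brain tubulin, HeLa lysate and both recombinants. Probe a duplicate with established tubulin antibodies to confirm that the recombinants are intact and adequately loaded. A band at 50 to 55 kDa in purified tubulin favors a modification or isotype, a different size suggests a contaminant, and losing all signal suggests a conformational epitope.

If it blots, digest taxol-stabilized microtubules briefly with subtilisin. Loss of signal points to the C-terminal tails, where glutamylation, detyrosination and most isotype differences lie. HeLa tubulin is only lightly modified, so a gain after trichostatin A treatment suggests acetylation, while a gain after carboxypeptidase A treatment of the lysate suggests detyrosination. For glutamylation, compare the pattern with GT335 and try competition with glutamylated tail peptides.

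If those are uninformative, express tagged brain isotypes in mammalian cells and blot them. Also compare native and denatured brain tubulin by ELISA, since partners that run together can sometimes reassociate on a membrane, letting a dimer-specific antibody give a band. That's a long shot for tubulin, which refolds poorly.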